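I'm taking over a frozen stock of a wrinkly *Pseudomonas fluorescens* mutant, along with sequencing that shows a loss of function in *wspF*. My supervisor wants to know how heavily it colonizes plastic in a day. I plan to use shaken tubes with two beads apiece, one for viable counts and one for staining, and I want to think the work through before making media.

A wrinkly *wspF* culture can give something like a third smooth colonies after just one shaken overnight and a 24-hour bead assay. This comes from one clone watched at the bench, with no measurement of how pure it began. Still, my sequence file doesn't tell me what will be growing on the beads, so I have to count colony types going in and coming out.

On the first day, I'll start triplicate overnights in 2 mL of Queen's B, each with two 7 mm polystyrene beads, shaking at 150 rpm and 28°C.

On the second day, I'll give them 10 seconds of sonication at 30% amplitude and plate dilutions. These are the plates my original plan lacked. Each overnight then goes 1:100 into new medium with two beads, under unchanged conditions.

After 24 hours, I'll vortex one bead from each tube for 2 minutes in phosphate-buffered saline, dilute, and spread on half-strength T-soy agar. Once the colonies are distinguishable, I'll count wrinkly and smooth ones from both days. The other bead gets crystal violet, which colors everyone's cells and matrix. My counts can't divide that signal between types.

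If smooth colonies turn up, they might be suppressors that spread overnight, or cells already in the stock that look more common because each wrinkly clump forms one colony. I'd trace them by plating the stock beside overnights and harvests from three restreaked wrinkly colonies. Smooth colonies from the stock alone would mean repurifying it. If they came back after restreaking, I'd first try a shorter liquid preculture, and I'd sequence a few before calling them suppressors.

I'll pour enough agar for both samplings and give my supervisor wrinkly and total colony-forming units for each, with the stain reported as the biomass of the whole attached population.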